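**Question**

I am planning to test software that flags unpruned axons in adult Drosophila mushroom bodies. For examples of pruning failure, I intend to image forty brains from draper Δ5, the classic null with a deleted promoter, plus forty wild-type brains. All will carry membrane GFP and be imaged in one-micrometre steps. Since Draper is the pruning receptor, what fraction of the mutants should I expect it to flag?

**Best answer**

You are predicting an outcome from an allele's label, although its lesion only hinders production. When a component is diminished but still present, the response often falls far less than the amount does. Pharmacologists see this with an overexpressed β2 adrenergic receptor carrying an "uncoupling" mutation. Little reaches the cell surface, yet the calcium response is substantial, probably because the assay amplifies what is there.

In your case, remaining Draper supports pruning, so many supposed failures will be normal. You could blame accurate software for missing them, or decide that a second receptor must be compensating.

Expect only a minority of the mushroom bodies to be defective. That size is a particular fact about this allele: Δ5 retains Draper protein and most prune normally, whereas a coding null is completely penetrant. The evidence on exact frequencies is thin, so don't adopt a percentage as your benchmark. Use a coding null, verify protein loss by blotting pupal brains beside wild type, and have someone score the images blind. Keep Δ5 as a partial-loss sample, and consider compensation only if the verified null is milder than a ligand null.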